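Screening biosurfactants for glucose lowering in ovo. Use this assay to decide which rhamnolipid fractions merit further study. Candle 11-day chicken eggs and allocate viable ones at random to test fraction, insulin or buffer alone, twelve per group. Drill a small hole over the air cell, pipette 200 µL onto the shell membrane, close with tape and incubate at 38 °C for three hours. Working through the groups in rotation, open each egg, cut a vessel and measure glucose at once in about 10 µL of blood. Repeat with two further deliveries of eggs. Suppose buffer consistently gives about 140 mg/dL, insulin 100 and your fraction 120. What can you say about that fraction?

Solution placed on the shell membrane reaches the vascular chorioallantoic membrane beneath, where absorbed compounds enter the embryo's circulation. Drilling and handling could themselves shift blood glucose, but buffer eggs undergo the same procedure, and random allocation and sampling in rotation spread egg and timing differences across groups. Handling therefore does not explain the gap. Insulin's 40 mg/dL reduction confirms that the assay responds. Your fraction lowers glucose by about 20 mg/dL, or 14%, which is half the insulin effect at the doses used. Seen consistently across three deliveries, this is glucose-lowering activity in ovo, and the fraction merits further study of its dose response and mechanism.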